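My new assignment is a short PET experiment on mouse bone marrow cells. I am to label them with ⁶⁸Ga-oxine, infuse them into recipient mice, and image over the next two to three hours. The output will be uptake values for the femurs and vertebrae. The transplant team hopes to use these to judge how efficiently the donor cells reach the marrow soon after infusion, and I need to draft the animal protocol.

Bone uptake is the whole readout, so I need to deal with gallium that has left the cells. Untreated scans would credit that metal to the graft. Chelation is known to lower bone signal from labeled marrow cells, and for ⁶⁸Ga the choice is deferiprone, 26 mg/kg by gavage. It clears more free gallium than deferasirox or deferoxamine, the drug I would use for ⁸⁹Zr.

I will dose the main group so that the imaging window is covered, and leave a comparison group unchelated. Before committing, I will run a small pilot with and without drug on our preparation. I will also incubate labeled cells both ways for three hours, then measure viability and activity in the pellet and medium. If deferiprone harms survival or retention, I will reduce the exposure.

Mice given free ⁶⁸Ga, with and without deferiprone, will show me clearance. Some gallium will remain, but that remainder is not a background I can subtract. At necropsy I will count marrow apart from bone and check the deferiprone group's apparent homing against an independent donor cell count.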